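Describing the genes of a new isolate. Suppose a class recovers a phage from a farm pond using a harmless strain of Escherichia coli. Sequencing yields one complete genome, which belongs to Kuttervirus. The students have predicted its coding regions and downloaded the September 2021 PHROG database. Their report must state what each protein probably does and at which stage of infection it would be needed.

The customary approach copies the name of each protein's best family hit and reserves structural searches for whatever remains unnamed. Its weakness is that match statistics measure resemblance, so a wrongly named family passes with full confidence. A sound annotation tests the names as well.

Begin by assigning families. Generate a profile for each protein with HHblits and UniRef30, then compare it with PHROG, requiring a probability of 80% or more and an E-value of 1e-4 or less.

Next, read the complete list for repeats of roles that a phage normally fills once. Given two small terminase subunits, provisionally accept the partner of the large subunit and examine the other.

Third, compare all profiles, named or unnamed, with a structure collection such as pdb70. Hits merit attention when probability exceeds 80% and the E-value is under 1e-3. A match confined to a small domain cannot establish the function of the entire protein.

Fourth, ask which function makes sense among the adjacent genes.

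Finally, decide. Retain a label that suits both structure and context. Overrule it when both indicate one alternative, whatever the family score, and preserve the original label, release and reasoning. Write "uncertain" when they conflict or are uninformative. Phage genomes are mosaic, so an unexpected position is insufficient by itself.

The class should watch for phrog_800, listed as "terminase small subunit". Kuttervirus has its customary terminase pair at a distant site. The phrog_800 product matches deoxynucleoside kinase structures, and downstream genes encode thymidylate synthase, deoxynucleoside monophosphate kinase and nucleoside triphosphate pyrophosphohydrolase. Calling it a putative deoxynucleoside kinase moves its expected role from late DNA packaging to precursor supply before and during replication.

To check a revision, establish that the gene order recurs in relatives and that any essential role remains filled. Identical database labels offer no independent support. This correction rests on computation in closely related phages, leaving activity, substrate and timing inferred. It gives no general error rate, and later releases may differ.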